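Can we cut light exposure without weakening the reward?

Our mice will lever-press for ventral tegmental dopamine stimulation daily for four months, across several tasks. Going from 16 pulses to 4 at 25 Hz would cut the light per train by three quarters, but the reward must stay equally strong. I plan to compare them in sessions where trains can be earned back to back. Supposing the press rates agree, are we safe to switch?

Best answer: Not on that evidence. Mice press similarly for those trains back to back, but a 1 s lockout after each sends 4-pulse pressing to floor while 16 stays high.

Findings differ by lab, so test both lengths at 0 and 1 s in the same stably pressing mice, counterbalanced, comparing press rates outside stimulation. Pilot ratios averaging 5–10 too, which separate frequencies in rats, though not necessarily durations. If 4 pulses falls behind, test 8 the same way, and keep 16 unless a shorter train holds up.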